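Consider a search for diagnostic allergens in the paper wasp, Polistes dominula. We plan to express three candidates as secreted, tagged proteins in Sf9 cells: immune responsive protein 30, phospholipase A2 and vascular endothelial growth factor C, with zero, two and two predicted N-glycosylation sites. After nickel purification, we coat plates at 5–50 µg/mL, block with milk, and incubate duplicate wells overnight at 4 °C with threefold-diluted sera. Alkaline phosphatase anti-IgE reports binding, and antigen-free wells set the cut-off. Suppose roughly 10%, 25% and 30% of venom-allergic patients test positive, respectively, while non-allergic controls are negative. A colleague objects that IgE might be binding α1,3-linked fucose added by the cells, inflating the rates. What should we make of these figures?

We can take these figures as reasonable estimates of IgE sensitization to the three proteins in our patient group. Fucose added by the cells is unlikely to have inflated them.

Our colleague's concern has a sound origin. Core α1,3-linked fucose is the main cross-reactive carbohydrate determinant on insect glycoproteins, and a sizeable minority of venom-allergic patients have IgE against it. Our two glycosylated candidates also score highest, and negative controls cannot settle the matter, since those donors may lack such antibodies. For the objection to hold, though, our cells must actually attach this sugar in appreciable amounts. Sf9 cells make mostly short, mannose-ended glycans, often with α1,6-linked fucose, and add little or no α1,3-linked fucose. The α1,6 form is not the epitope these antibodies recognize. We would have reason to worry with High Five cells, which do add the α1,3 form, and this difference is why Sf9 is a usual host for diagnostic venom allergens. Immune responsive protein 30, with no predicted N-glycosylation sites, should have no such glycan in either host.

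We therefore report sensitization of roughly 10% to immune responsive protein 30, 25% to phospholipase A2 and 30% to vascular endothelial growth factor C, with confidence intervals reflecting our sample size. All fall below the conventional 50% mark for a major allergen, making them candidate minor allergens, better suited to supplementing a diagnostic panel than to being used alone.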